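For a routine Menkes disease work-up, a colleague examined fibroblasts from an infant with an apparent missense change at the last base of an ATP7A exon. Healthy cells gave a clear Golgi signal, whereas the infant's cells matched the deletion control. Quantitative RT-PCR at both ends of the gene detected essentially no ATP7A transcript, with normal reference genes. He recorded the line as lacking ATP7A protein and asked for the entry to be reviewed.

Read the staining alongside the RNA result, which here supports his entry. Blank images are deceptive when a missense line has normal transcript, because it may make plenty of ATP7A that is too dispersed to see outside the Golgi. This infant's cells have essentially no message to translate, so there is no reason to propose a normal pool of hidden protein.

Accept the result as loss of expression, with no detectable protein. Continue with the usual splicing analysis to find out why the transcript is missing. A trafficking investigation is unnecessary.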